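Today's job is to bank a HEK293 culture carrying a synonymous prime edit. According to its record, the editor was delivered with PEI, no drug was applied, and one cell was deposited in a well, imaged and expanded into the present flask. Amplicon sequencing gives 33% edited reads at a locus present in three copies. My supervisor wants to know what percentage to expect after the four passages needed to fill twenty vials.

PEI, no selection and partial editing make me pause over whether the number will hold. Freshly transfected bulk cultures can lose much of their edited share after the third day. The likely explanation is that the cells receiving enough plasmid to be edited also suffer most from the treatment, so lightly dosed neighbors overtake them. That requires a mixture of cells with different exposures.

This flask grew from a single cell. Everything in it shares one delivery history, and there are no spared neighbors to take over. With three copies of the locus, a third of the reads is just what I would expect if every cell had one edited copy. Each daughter inherits that copy, so the allele fraction should stay put however quickly the clone grows.

My answer is therefore about 33%. I see no reason to set up competition cultures or change the delivery. I will expand as normal, freeze the twenty vials, and genotype one thawed vial as part of routine bank quality control.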